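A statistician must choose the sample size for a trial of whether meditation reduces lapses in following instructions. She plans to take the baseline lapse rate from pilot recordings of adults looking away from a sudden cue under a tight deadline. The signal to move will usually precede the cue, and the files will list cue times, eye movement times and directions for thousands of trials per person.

1. Why would total errors mislead her calculation?

In hurried humans, accuracy drops below chance around 100 ms after the cue before recovering. Totals include guesses and captured glances, overstating lapses by an amount that depends on response timing.

2. Which baseline should she use?

Findings vary across laboratories, so she should plot her pilot's accuracy against movement onset minus cue onset and take the plateau's error rate.

3. What if no plateau appears?

She should try a longer deadline, sample beyond 300 ms, and set the sample size once accuracy levels.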